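A hasty reader takes "immortalised with large T" to mean that mouse fibroblasts lack the damage regulator p53. However, large T only restrains it. Under severe, sustained DNA damage, p53's target genes still rise, probably because enough of the protein becomes active.

A similar mistake is possible with Rpt2, a subunit whose tail helps fasten the yeast proteasome together. The tail seems unimportant when its last residue is removed, possibly because its neighbours still bind, but losing three exposes its role. Both interventions leave working material behind.

**Worked case**

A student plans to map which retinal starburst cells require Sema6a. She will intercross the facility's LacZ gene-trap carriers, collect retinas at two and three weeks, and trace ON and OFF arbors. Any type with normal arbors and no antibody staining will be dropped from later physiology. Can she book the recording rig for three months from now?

Her timetable treats a blocked gene as a missing one. When a block is partial, only the processes most sensitive to it fail. The cassette, like large T, leaves its target in place, and correctly spliced message, like the shortened tail, may suffice. Which cells escape cannot be deduced, but for Sema6a it is known: the trap spares OFF arbors, apparently through residual function, whereas deletion nearly halves their area in juveniles. She risks dropping cells that need the gene.

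The booking should wait for a germline deletion. Crossing floxed males to Sox2-Cre females, backcrossing for five generations and intercrossing will take over a year, unless she can import the line. She should verify protein loss by western blot and keep both cell types, meanwhile checking any negative staining against single-cell sequencing across development.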